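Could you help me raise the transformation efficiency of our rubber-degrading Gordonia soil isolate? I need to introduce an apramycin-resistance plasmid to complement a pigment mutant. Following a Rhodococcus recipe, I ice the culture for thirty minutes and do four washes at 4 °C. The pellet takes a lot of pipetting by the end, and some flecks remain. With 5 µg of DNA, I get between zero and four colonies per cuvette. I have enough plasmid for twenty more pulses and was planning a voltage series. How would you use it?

I would spend it on wash temperature first. The flecks suggest aggregation, which ice-cold washes can provoke in some actinomycetes. Aggregates probably keep DNA away from many cells, and a voltage series would not fix that. Support for warmer washing is limited to one Nocardia strain, so treat these settings as starting values.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Skip the icing, divide the culture in two, and spin at 2,400 × g for 10 minutes at 15 °C.
3. Wash one half at room temperature and the other ice-cold. Give each three deionized water washes and one in 10% glycerol, using the same speed and time. About 25 mL per half is reasonable.
4. Examine both under a microscope, since dispersion is what you are trying to improve.
5. Resuspend each in about 0.375 mL of 10% glycerol and match their densities. Ice them equally and use them straight away, as freezing is unvalidated.
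6. Pulse 40 µL with 5–6 µg of plasmid in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Include no-DNA controls.
7. Recover in 400 µL of brain heart infusion for two hours at 30 °C. Plate on 50 µg/mL apramycin and incubate for three to five days.
8. Check that the controls are blank and confirm colonies by PCR. Retest negatives, because colony PCR can miss true transformants.

Calculate efficiency as colonies ÷ (µg of DNA × fraction plated). Be wary of survival counts, since an entire aggregate grows into one colony. Repeat with independent cultures, and adopt room-temperature washes if they give smoother cells and better yields. Expect modest numbers even then, and tune the voltage afterwards if necessary.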